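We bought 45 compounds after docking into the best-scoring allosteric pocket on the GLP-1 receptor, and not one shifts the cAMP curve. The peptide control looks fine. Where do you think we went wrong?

My best bet is that the pocket or its conformation wasn't well enough validated. The best-scoring pocket is only the best of those examined, and many GLP-1 receptor modulator sites face lipid or are partly formed by the peptide, both of which docking handles badly. Even at a real site with a 2% hit rate, you'd get nothing from 45 compounds about 40% of the time.

The next possibility, and the cheapest to check, is that the assay hides modulation. Your peptide control shows that the receptor signals, but modulators here depend strongly on the agonist used. BETP, for example, potentiates GLP-1(9-36) and oxyntomodulin while doing little to the cAMP response to GLP-1(7-36). High receptor expression can also mask modest effects.

I'd retest all 45 at 10 and 30 micromolar, alone, against an EC20 of both GLP-1(7-36) and GLP-1(9-36), and against an EC80 of GLP-1(7-36) for inhibition. Preincubate for 15 to 30 minutes with matched DMSO and minimal albumin, and use lower-expressing cells if you have them. Include BETP as the positive control. If it fails with GLP-1(9-36), fix the assay first. If it works and yours stay flat, look for precipitation and check a handful by LC-MS, since greasy docking hits may never reach their nominal concentration. Confirm any hits against cells lacking the receptor.

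If the compounds are sound, go back to the model. Compare your pocket with the experimental sites, such as that of LSN3160440 between helices 1 and 2 and the peptide, or the negative modulator site outside helices 5 to 7. Use an active, peptide-bound structure for potentiators and an inactive one for inhibitors. Before buying again, check that your protocol reproduces the known pose and ranks that site's ligands above matched decoys. Leave BETP out of that test because it binds covalently.

If docking fails that check, put the money into analogues of known modulators or a functional screen of a few thousand diverse compounds.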